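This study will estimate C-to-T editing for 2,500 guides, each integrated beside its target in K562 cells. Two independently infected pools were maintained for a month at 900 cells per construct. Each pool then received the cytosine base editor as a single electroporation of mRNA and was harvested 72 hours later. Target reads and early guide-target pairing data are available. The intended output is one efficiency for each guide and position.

A single mRNA dose means that the editor was present only at the end of culture. Late losses in editing and replicate agreement are a concern when dividing cells express an editor for weeks, which may favor cells with low activity. These pools spent their month without editor, so the single harvest will be analyzed as usual.

We will retain guides with at least 100 reads in both pools and calculate edited reads / (total reads × correctly paired fraction) at each position. Replicates will be merged after checking their correlation and mean squared difference.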